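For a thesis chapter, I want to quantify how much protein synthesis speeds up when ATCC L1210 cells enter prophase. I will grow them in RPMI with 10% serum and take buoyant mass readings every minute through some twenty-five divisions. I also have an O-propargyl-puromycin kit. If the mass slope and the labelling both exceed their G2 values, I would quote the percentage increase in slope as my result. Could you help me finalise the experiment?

Expect both to increase, with the mass rate peaking about 15% above its late G2 peak. That percentage is not your protein synthesis figure, because mitotic swelling contributes to it. Blocking swelling with EIPA abolishes the extra accumulation even though translation stays elevated.

Add a matched set of divisions in 10 µM EIPA, starting 1–4 hours before mitosis and never washing it out. Show by volume or density that the cells no longer swell, and check that their G2 growth is intact. Locate mitotic entry with a marker that does not rely on swelling, then compare peak rates.

Use your kit on treated and untreated cultures, pulsing for 10 minutes and normalising prophase cells to G2 cells, to confirm that EIPA leaves translation unchanged. Skip mitotic arrest, as it lowers both readouts.

Do not substitute the EIPA slope as a corrected value, since it could understate biosynthesis. In the chapter, describe the mass rise as EIPA-sensitive and probably swelling-related, and quote the prophase-to-G2 labelling ratio as your protein synthesis result.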